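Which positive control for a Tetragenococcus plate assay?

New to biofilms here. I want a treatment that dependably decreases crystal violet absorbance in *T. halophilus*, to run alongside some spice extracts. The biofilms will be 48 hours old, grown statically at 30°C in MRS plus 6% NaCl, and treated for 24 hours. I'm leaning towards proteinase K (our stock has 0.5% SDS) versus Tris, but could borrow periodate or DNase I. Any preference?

Best answer: Your protease stock makes these biofilms stain more heavily, as does periodate. Don't take that alone to mean growth, or a matrix without protein or sugar, because the assay tracks dye binding as well as what withstands washing.

DNase I gives the decrease you want. Dose each well with 10 µl of a 1 mg/ml stock in 0.1 M Tris containing 1 mM DTT. Run every reagent against its full buffer, since Tris alone leaves DTT or SDS unaccounted for. Go and borrow the DNase.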